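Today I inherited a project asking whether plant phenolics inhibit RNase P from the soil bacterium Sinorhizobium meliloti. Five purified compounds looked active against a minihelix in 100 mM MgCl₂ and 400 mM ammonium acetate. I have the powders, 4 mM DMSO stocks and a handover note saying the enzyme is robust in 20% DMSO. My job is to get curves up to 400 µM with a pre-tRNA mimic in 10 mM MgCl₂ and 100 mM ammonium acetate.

That note about robustness dates from work with a different substrate, ten times the magnesium and four times the salt. Solvent tolerance is a property of the whole reaction. With a minihelix and abundant ions it can reach 30% DMSO, whereas with my substrate and buffer I should budget for about 2%. Weaker RNA folding or binding might explain this, though that is untested.

My top dose needs 100 × 0.4 mM / 4 mM = 10% DMSO. I expect that to suppress cleavage badly, and I'd miss it if I simply called the vehicle wells 100%.

So my first plate will have no phenolics, just the mimic reaction with 0, 0.5, 1, 2, 5 and 10% DMSO. I'll accept only levels whose initial rate roughly equals the rate at zero. If the ceiling is 2%, I need 20 mM stocks. If the powders won't go that high, I'll try dissolving them in PEG 200 for 10% final, after titrating PEG likewise.

Then I'll find the linear time window again, run the curves beside a solvent-free control and check them on a denaturing gel, since phenolics can interfere with fluorescence.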